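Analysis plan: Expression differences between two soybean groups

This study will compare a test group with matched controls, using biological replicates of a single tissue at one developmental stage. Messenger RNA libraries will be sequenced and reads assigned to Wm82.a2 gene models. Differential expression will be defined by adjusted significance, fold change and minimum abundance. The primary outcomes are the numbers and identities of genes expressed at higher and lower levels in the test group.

Gene models that represent ribosomal DNA should be identified and tallied separately before either list is interpreted. The annotation contains dozens, and a group difference in residual rRNA can carry them past all three criteria together. One underlying difference could thus account for as much as a quarter to a third of the calls on one side.

We will label models by similarity to nuclear and organellar rRNAs, using approximately 90% identity over 100 bases and manually reviewing close cases. Labeled models will be excluded ahead of normalization, and each remaining locus will appear once. Ribosomal protein genes will be retained as a distinct class. A parallel analysis will keep the labeled models, and the report will present both sets of directional totals.

For every library, rRNA reads as a proportion of all reads will be displayed by group and extraction batch. Remaining hits that covary with this proportion within groups will be examined individually.

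These precautions lack formal validation. The paired totals will reveal their effect, which should be slight if carryover is small and even.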